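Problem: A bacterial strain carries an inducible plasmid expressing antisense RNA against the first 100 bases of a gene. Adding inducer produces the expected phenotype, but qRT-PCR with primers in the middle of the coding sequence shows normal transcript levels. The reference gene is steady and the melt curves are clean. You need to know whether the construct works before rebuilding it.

Redesign the assay to straddle the end of the targeted region, with the forward primer at about +10 to +30 from the start codon and the reverse at +160 to +200.

Antisense can deplete RNA where it pairs while the remainder survives, so a mid-gene assay may give a false negative. The new product requires RNA that is continuous across most of the paired site. Keep the reverse primer wholly outside, because two internal primers would also amplify the antisense and its plasmid.

Run both assays on random-primed cDNA from DNase-treated RNA, collected early and late after induction. For each, report the fraction remaining as 2^(−ΔΔCt), where ΔΔCt is target-minus-reference Ct with inducer minus that without.

If only the straddling signal drops, the loss is local. If neither drops, confirm antisense expression and measure protein or activity, since translation may still be blocked.

Evidence for this positional effect is limited and mixed, so let the two assays show whether it applies to your strain. To check for assay interference, reverse-transcribe an equal mixture of induced and uninduced RNA, which should give their linear average.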